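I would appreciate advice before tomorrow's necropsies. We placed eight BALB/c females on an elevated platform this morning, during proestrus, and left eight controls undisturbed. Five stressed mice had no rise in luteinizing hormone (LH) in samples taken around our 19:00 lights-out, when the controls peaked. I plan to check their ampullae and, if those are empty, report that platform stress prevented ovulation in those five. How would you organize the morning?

Calling all five anovulatory from empty ampullae could misclassify any that ovulated early, because their oocytes may already lie further along the oviduct. Reserve most of your bench time for looking there.

1. Between 11:00 and noon, remove both oviducts undamaged, keeping the ovary and a short uterine segment attached.
2. View them in buffered saline under a dissecting microscope. Verify that control ampullae are swollen with cumulus-enclosed oocytes, then puncture and count every swollen ampulla.
3. Wherever the ampulla is flat or yields nothing, open the entire oviduct with fine needles. Map and count the oocytes, and mark torn specimens.
4. Label ampullary oocytes as approximately on time and lower ones as apparently early. Reserve "none detected" for two complete, empty searches, remembering that ovulation could have been delayed.
5. Compare these labels with surge status, defined separately as LH above the proestrous morning mean plus three standard deviations.

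You may find no early cases. The evidence for them is limited and their trigger is unknown, so confirm any by dissecting a later cohort at an earlier hour.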